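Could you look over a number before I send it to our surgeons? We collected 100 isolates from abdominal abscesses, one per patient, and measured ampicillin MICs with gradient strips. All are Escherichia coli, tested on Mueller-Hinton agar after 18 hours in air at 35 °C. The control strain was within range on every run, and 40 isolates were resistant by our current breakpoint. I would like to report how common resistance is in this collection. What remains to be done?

You only need to add a confidence interval and describe your method.

Strip results for a penicillin do give me pause when they come from fastidious anaerobes or anaerobically grown Capnocytophaga. In those organisms, penicillin MICs can read too low, and the apparently susceptible isolates need agar dilution before anyone trusts the rate. Yours are E. coli grown overnight in air. That concern does not carry over to a fast-growing organism tested under its standard aerobic conditions, and your controls give no sign of trouble.

Go ahead with the ordinary calculation. Dividing 40 by 100 gives 40%, and the 95% Wilson interval is about 31% to 50%. You have already avoided counting any patient twice. Name the breakpoint standard and its version, give the collection dates, and write: "By gradient strip, 40 of 100 E. coli isolates were resistant to ampicillin (40%, 95% confidence interval 31% to 50%)."

There is no reason here to retest the other 60 or to describe the percentage as an underestimate.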